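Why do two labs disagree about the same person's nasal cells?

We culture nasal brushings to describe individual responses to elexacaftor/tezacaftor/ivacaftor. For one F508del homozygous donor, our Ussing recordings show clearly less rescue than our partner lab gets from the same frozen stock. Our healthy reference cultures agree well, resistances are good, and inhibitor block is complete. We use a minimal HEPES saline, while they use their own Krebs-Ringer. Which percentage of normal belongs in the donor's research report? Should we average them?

Such a split can arise when one lab's bath contains phosphate and the other's does not. Krebs-Ringer usually has it, and minimal HEPES saline often lacks it. Corrector-rescued F508del current falls without phosphate while wild-type current holds, so the references agree and the percentages diverge. Averaging would merely blend two conditions.

Compare recipes, then remeasure in a shared one. Both baths should contain 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ in place of 4.9 mM KCl, at pH 7.4 and 37°C. Apical sodium is essential to the effect, so keep it and use amiloride against sodium channel current. Report 100 × I(treated)/I(healthy) with the vehicle result, taking I as the CFTRinh-172-sensitive current. The forskolin step alone misses current that is already flowing under triple therapy.

The evidence is thin, so confirm the cause in these nasal cells using sister inserts with and without phosphate, matched for potassium, chloride and pH. Meanwhile, mark any phosphate-free value as probably low relative to phosphate-containing buffer. Which condition better predicts clinical benefit is unknown.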